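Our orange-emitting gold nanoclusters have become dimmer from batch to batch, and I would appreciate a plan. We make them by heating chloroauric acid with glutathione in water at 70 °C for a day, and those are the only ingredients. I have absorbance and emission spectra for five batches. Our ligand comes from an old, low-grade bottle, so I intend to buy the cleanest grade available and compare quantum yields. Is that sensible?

Yes, it is. The cleanest-sounding grade can disappoint when the template is serum albumin, because defatting strips out bound fatty acids that modestly raise cluster yield. Your ligand is glutathione, a small peptide with no fatty acid binding pockets. Purification removes no such helper, and you have no reason to add palmitic acid.

1. Buy high-purity reduced glutathione and dissolve it just before use, since thiols oxidize in air.
2. Prepare replicate batches from the old and new bottles side by side, with the same gold stock and heating.
3. At equal sample ages, dilute to an absorbance below 0.1 at your excitation wavelength. Record blank-corrected spectra of the samples and a suitable standard with identical settings.
4. Calculate QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks the standard.

If the new bottle wins by more than the replicate scatter, switch to it. Otherwise, examine your gold stock and bath temperature next.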